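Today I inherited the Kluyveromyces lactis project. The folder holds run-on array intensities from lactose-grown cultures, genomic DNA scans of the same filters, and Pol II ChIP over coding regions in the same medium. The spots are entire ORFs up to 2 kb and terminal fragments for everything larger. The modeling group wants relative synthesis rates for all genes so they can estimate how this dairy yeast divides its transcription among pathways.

They will be comparing different genes, so a length effect won't cancel. My first instinct is to divide by genomic DNA and patch the seam at 2 kb. But in S. cerevisiae, run-on still slopes down with length more than ChIP does after that. If it happens here, pathways full of short genes will get too much credit.

ChIP skips the run-on labeling, so I'll assume its slope is the real one. I'll put DNA-normalized run-on and ChIP on log2 scales and z-score them over genes present in both, noting the run-on mean and standard deviation (SD). I need four lowess fits against length, one per assay per spot design, initially at a 20% span. Each gene's bias is its run-on fit minus its ChIP fit. The rate I hand over is 2^[(run-on z − bias) × SD + mean].

I only know of support from one platform in another yeast, so I'll first look at the fold error, 2^(bias × SD). If it hovers around 1, I'll leave things alone. Otherwise I'll correct, then verify that the slope matches ChIP and no extra seam remains.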